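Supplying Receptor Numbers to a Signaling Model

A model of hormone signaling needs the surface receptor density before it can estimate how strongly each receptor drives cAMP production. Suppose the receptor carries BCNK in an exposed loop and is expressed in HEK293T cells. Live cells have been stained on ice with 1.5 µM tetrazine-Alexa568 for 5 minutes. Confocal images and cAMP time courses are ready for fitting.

The fit requires a measured labeled fraction. Solution kinetics predicts half to full labeling, but on cells a burst lasting 1-2 minutes gives way to a slow climb, leaving roughly a fifth of exposed sites labeled. Trusting the prediction would inflate signaling per receptor as much as fivefold. Extra time, warmth or dye brings diminishing returns, and dye above about 1.6 µM can injure cells.

Fuse eGFP to the cytoplasmic tail and repeat the stain. Determine each fluorophore's brightness, B = count rate / particle number, by fluorescence correlation spectroscopy in solution at the imaging settings, first unquenching the dye with 500-fold excess BCNK for 30 minutes. Image 15-40 cells by photon counting below detector saturation. Within one membrane mask, calculate N = mean counts / (pixel dwell time × B), dividing the eGFP value by 0.8 for dark molecules. Efficiency is N(dye) / N(eGFP). For equatorial sections, give the model the density N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

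Evidence for the one-fifth yield is narrow and laboratories disagree, so verify it this way before fitting.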